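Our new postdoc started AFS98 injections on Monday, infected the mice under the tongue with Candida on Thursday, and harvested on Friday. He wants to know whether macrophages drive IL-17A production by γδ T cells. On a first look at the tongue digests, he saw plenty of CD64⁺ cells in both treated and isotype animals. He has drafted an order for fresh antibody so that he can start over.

Hold the order, because surviving macrophages are expected here. Unlike in many organs, four days of blockade in infected tongue leaves Langerin⁻ macrophage-like numbers roughly intact. The cells it eliminates are Langerin⁺ dendritic cells, which CD64 cannot distinguish because they carry it too.

He should split live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b and compare absolute counts between his infected groups. If the Langerin⁺ cells have largely gone, the antibody worked. Their absence would be the leading explanation for any IL-17A decrease, though altered function in survivors remains possible.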